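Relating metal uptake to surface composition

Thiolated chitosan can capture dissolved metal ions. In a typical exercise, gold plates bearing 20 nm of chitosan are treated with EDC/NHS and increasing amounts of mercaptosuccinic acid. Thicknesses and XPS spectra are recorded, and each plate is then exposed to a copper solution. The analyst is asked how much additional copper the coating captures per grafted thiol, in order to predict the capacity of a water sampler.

A slope of uptake against sulfur is meaningful only if every plate retains its coating. At high concentrations, a small thiol can apparently exchange with chitosan at the gold surface. Sulfur then increases while the copper-binding polymer disappears, and the regression may wrongly suggest that grafting is useless.

The plates must therefore be qualified before any line is fitted. A plate fails if its dry thickness is below that of a buffer-treated reference, and an accompanying rise in Au 4f points to detachment. It also fails if S 2p shows gold thiolate near 162 eV. Thickness and gold deserve the most attention, since they change before thiolate can be seen. Failed plates cannot be corrected by deducting thiolate, as the location of their other sulfur is unknown.

For qualified plates, regress uptake on this quantity:

Loading index = total sulfur × fraction of S 2p area near 164 eV.

Base the sampler on the lowest reagent concentration that reaches the index plateau, and verify its stability in the intended water. The onset of damage is not well established across thiols and should be located for each system.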